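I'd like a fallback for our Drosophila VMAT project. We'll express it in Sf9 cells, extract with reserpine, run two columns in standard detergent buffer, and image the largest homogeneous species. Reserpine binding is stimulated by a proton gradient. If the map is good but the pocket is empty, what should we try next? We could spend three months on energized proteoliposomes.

Such a map would test a single exposure, made in crude extract and followed by long washing. Absence at the end doesn't show that the purified protein can't bind, and something that accelerates binding isn't necessarily required for it. You might spend those months supplying a gradient that you don't need.

Mammalian VMAT2 can be empty after a schedule like yours, yet take up reserpine once purified in detergent. The explanation is unknown and labs don't all agree, so the fly protein needs its own test.

First add 100 µM reserpine to purified material, in molar excess, for two hours on ice. Compare its pocket density and conformation with those of a portion given no late dose. Also identify your large species by mass spectrometry against host proteins. Even if it appears only with drug, it may be a host complex, so don't count it as an oligomer or as already loaded.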